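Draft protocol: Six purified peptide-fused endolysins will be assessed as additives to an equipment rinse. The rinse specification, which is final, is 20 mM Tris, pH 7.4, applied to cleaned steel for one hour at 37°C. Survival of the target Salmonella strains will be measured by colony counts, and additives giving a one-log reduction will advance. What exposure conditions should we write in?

Comments: Turbidity can miss killing, but your colony counts avoid that problem.

The obvious choice puts six different proteins in one setting, which undersells any that could be used under better conditions. An antibody can likewise seem unable to block its mouse target after incubation on ice, probably because binding is slow, yet work after warm incubation. A fusion that fails in salt-free Tris at pH 7.4 may kill in HEPES or at pH 8.0.

Here, though, no better conditions are available to the user. The specification is final, so failure in the rinse justifies rejection for this purpose.

1. Treat inoculated steel with each fusion in the specified rinse for one hour at 37°C.
2. Neutralise and plate beside matched storage-buffer controls.
3. Advance those reaching one log, and record the others as unsuitable for this rinse.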